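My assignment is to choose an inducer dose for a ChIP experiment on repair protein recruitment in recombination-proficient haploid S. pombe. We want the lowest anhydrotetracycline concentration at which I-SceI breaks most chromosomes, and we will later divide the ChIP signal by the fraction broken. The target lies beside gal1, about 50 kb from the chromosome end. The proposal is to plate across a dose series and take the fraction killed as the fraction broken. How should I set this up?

Both the dose and the ChIP normalization depend on that fraction, and killing will not supply it here. Nearly every cell survives efficient cutting beside gal1. Survivors have lost about 20 kb inward and joined a DUF999 repeat to another copy, which probably explains why they grow. I would see a flat dose curve, keep raising the inducer, and finally divide my ChIP signal by a number close to zero. Recruitment per break would come out hugely inflated.

I could move the target to the lys1 5′ UTR, where breaks greatly reduce survival. Even there roughly a quarter of cells can form colonies, so killing would need calibration. Our ChIP is designed around gal1, and what I really need is the fraction broken at harvest, so I will measure the DNA.

1. I will grow the strain across the dose series, including zero and 9 μM, alongside no-enzyme and no-site controls.
2. I will collect DNA at several early times, including the intended ChIP harvest.
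3. I will run qPCR across the site and at an uncut locus. For each sample, ΔCt is the site Ct minus the reference Ct.
4. With both primer pairs amplifying near full efficiency, the intact fraction is 2^−(ΔCt induced − ΔCt uninduced). One minus that is my estimate of the fraction cut.
5. I will confirm cutting at the chosen dose by Southern blot.
6. If little cutting appears, I will check induction and repeat, since a rejoined site looks uncut.

Heavy cutting alongside normal plating would show that survival is the wrong readout, without telling me how the cells repaired the break. I do not need the route to choose a dose. I will take the lowest concentration that cuts most sites by harvest, and normalize each ChIP sample to cutting measured in the same culture.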